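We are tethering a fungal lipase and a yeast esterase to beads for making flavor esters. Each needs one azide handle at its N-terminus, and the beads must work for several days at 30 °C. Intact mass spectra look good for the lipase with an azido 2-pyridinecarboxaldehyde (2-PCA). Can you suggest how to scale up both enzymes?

Compare reagents on both enzymes first, because success with the lipase predicts neither site nor durability on the esterase. Try different 2-PCAs, a triazolecarbaldehyde and an oxazoline, measuring masses before and after dialysis. Limited evidence shows that even 2-PCAs can form lasting adducts outside the terminus and lysines. Wherever multiple handles remain, locate the single handle by digestion and tandem mass spectrometry, or abandon that reagent. Track retention at 30 °C with continued dialysis, since reattachment conceals loss. Scale up, separately for each enzyme, whichever best preserves one terminal azide throughout your run.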